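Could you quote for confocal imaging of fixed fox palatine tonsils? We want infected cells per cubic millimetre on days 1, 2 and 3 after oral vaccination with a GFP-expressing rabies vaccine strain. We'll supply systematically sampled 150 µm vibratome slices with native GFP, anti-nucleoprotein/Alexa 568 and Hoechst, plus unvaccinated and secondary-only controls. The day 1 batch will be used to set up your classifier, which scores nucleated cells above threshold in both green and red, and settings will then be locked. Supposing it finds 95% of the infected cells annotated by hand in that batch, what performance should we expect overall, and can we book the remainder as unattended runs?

The 95% would describe day 1 cells, scored on the material used to tune the classifier. That makes it somewhat optimistic, but the larger question is whether an infected cell looks the same two days later. Autofluorescence and nonspecific secondary binding are covered by your controls, and systematic sampling deals with patchy infection. Antibody penetration and signal loss through 150 µm could lower counts, although identical processing should make those losses broadly similar across days.

The requirement for both colours is less likely to hold steady. GFP is a soluble protein whose brightness depends on continued expression and an intact membrane, whereas nucleoprotein accumulates in comparatively stable nucleocapsids and inclusions. As the tonsil restricts an attenuated virus, and infected cells become damaged or move towards shedding, green could fade while red remains. The classifier would reject those cells, exaggerating clearance or hiding spread. Signals could instead brighten and merge neighbouring cells. Neither the day 1 batch nor the negative controls can reveal these changes, because neither contains an older infection.

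A small comparison on later tissue would address that risk. It needs hand annotation of nucleoprotein-positive cells regardless of their GFP signal, since an annotator who also demands both colours would share the classifier's blind spot. If recovery is close to the day 1 figure, the settings can be locked and the rest run unattended. If it falls, we would revise the classifier using all three days, counting nucleoprotein-positive cells with GFP status recorded separately, and apply that single rule throughout. Red-only cells would then be reported as antigen-positive, since they need not still support replication.

We cannot give an overall performance figure from day 1 alone. We will quote for the day 1 setup plus one attended session on a few slices from each of days 2 and 3, with the unattended runs confirmed once that comparison has settled the scoring rule.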